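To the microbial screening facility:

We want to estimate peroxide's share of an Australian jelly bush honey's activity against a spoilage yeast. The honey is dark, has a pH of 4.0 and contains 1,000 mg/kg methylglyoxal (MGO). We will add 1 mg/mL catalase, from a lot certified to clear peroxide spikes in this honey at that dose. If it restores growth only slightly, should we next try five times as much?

Thank you for the details. Most people would fear that the enzyme was failing, but your lot's certification answers that.

My concern is that all recovered growth will be assigned to one target. An inhibitor with a second action delivers the sum of both effects under a single name. A blocker of one mammalian potassium channel prolongs the zebrafish heart's electrical impulse although it barely touches the fish channel, probably by acting on something still unidentified.

In bacterial assays, catalase can partly relieve inhibition by MGO itself, though nobody has established how. I suspect the same could happen with your yeast. Even a slight rescue would then overstate peroxide's share, and extra enzyme might enlarge the error while appearing to improve the assay.

Instead, use the least catalase that clears a spike. We would dilute your honey across 1–32% beside artificial honey containing 1,000 mg/kg MGO, each with and without enzyme. Sub-inhibitory manuka mainly postpones bacterial growth, so we would look for delays here too, recording for 24 hours or longer if the yeast needs it. Wells that never grow stay out of the subtraction. If catalase barely changes the MGO delay, your original calculation stands. If it recovers as much time there as in your honey, no peroxide contribution has been shown.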